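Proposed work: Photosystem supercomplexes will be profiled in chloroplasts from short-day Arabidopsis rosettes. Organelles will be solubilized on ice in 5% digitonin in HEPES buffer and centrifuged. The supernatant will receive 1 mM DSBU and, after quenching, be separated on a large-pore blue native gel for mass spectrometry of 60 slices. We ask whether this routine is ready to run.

Reviewer's comment: Pairing a fixative with a weak detergent raises the question of whether the sample will still dissolve. When whole chloroplasts are treated with DSBU, digitonin releases little, probably because the packed membrane proteins become bonded to one another. Large assemblies are then discarded with the debris and appear scarce.

For that to happen, the bonds must exist at the time of extraction. Here the detergent acts on untreated membranes, and DSBU meets only complexes that are already in solution and past the spin. It cannot hinder a step that has finished. Digitonin is a suitable choice for these fragile supercomplexes, and I support running the plan as written, with the ordinary Coomassie cathode buffer.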